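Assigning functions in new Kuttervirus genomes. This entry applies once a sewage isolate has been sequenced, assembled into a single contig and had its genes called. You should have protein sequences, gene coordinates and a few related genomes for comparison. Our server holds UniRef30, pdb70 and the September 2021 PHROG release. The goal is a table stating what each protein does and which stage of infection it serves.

Most people begin by copying the name of each protein's best PHROG hit and searching structures only for the unknowns. This lets misnamed families through, because an E-value says nothing about the accuracy of a name. Give most attention to steps 2 to 4, which supply independent evidence.

1. Build each profile with HHblits against UniRef30 and compare it with PHROG. Require a probability of at least 80% and an E-value of at most 1e-4. This establishes membership.
2. Read the whole table for normally single roles that appear twice, since these can expose a bad name. Given two small terminases, favor the one beside the large subunit and investigate the other.
3. Search every profile against pdb70, including those with confident names. Consider hits above 80% probability with E-values below 1e-3. Check coverage, because one small shared domain cannot establish a whole protein's function.
4. Ask which candidate function suits the neighboring genes, since genes of one pathway often cluster. Do not reject a label on position alone, because phage genomes are mosaic.
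5. Override the name when structure and context agree on an alternative, however strong the family hit. Record the original label, release and evidence so others can retrace the decision. Keep names that fit, and write "uncertain" where the evidence conflicts or is uninformative.
6. Confirm that the arrangement recurs in relatives and that another gene fills any essential role you removed. Matching labels in relatives do not count, because they share a source.

Watch for phrog_800, listed as "terminase small subunit". In this genus it lies far from the terminase pair, precedes thymidylate synthase and other nucleotide metabolism genes, and matches deoxynucleoside kinase structures. Report it as a putative deoxynucleoside kinase, which moves it from packaging to precursor supply. Its activity, substrate and timing are inferred. This case does not tell us how often labels are wrong, and later releases may differ.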